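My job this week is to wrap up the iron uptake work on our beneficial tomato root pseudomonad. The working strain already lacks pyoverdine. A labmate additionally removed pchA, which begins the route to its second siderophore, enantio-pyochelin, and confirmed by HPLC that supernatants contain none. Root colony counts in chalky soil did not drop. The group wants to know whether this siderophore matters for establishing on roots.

Ordinarily I'd take an empty chromatogram and unchanged counts as a no, but that assumes soil provides nothing the flask didn't. PchA helps make salicylate, which roots and neighbors can also release, and the assembly enzymes remain intact.

So I'll remove the downstream gene pchF in frame from the working strain and compare all three on roots. I'll also measure siderophore and growth in low-iron medium with and without noninhibitory salicylate, including solvent and uninoculated controls. Poor colonization by only the pchF mutant, plus restored production in only the pchA mutant, would point to imported salicylate.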